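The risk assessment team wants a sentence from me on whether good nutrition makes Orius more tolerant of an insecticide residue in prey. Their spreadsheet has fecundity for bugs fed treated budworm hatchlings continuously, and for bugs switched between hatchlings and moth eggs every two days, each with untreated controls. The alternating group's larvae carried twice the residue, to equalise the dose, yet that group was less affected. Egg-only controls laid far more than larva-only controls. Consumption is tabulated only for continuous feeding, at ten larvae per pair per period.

What catches my eye is that the alternating bugs were never more than two days from a much better meal. Doubling the residue equalises dose only if they still ate ten larvae per larval period. That figure comes from chronically underfed bugs, whereas egg-fed ones can mostly wait out the gap, apparently on reserves. I need the dose before I can discuss tolerance.

1. I compare fecundity on the two foods alone. The gap is wide, so I expect strongly reduced feeding on larvae.

2. I estimate intake per larval period as the baseline times 0.3, which gives three larvae.

3. I multiply 0.3 by the half of the time that larvae were available, giving 15% of continuous intake. Doubled residue brings the dose to about 30%, assuming equally complete feeding on each larva. The team assumed 100%, so a milder effect needs no tolerance to explain it.

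4. I ask for any raw survivor counts, because 0.3 is only a thinly supported starting value. Failing that, we run several cycles with equal surplus larvae in both groups, at the residues they used. We count survivors at every change, record bug deaths, and use predator-free dishes to correct for larvae that escape or die anyway.

5. That run needs each food alone, no prey, and eggs alternating with no prey, with half the alternating pairs starting on each food. If empty gaps support as much laying as gaps with untreated larvae, the larvae add little nutrition.

6. I recalculate dose as larvae eaten times residue per larva. Only effects at comparable doses can tell us about tolerance.

My sentence for now is: "These data do not establish greater tolerance, because the alternating group may have ingested only about a third of the intended dose." I will add that exclusive feeding at a given residue remains the worst case, and that a mixed diet does not guarantee safety.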